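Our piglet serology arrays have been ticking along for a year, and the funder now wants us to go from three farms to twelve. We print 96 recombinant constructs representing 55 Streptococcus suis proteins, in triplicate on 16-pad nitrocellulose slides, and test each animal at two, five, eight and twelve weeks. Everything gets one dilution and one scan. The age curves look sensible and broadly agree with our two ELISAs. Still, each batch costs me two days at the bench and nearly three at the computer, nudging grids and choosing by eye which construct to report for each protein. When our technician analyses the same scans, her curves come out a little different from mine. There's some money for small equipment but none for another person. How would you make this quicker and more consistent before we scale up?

I'd fix which constructs represent each protein and script the analysis. Choosing by eye is the likeliest reason your curves differ, which you can confirm by comparing both people's numbers for identical constructs. If those differ too, gridding is contributing.

1. Use last year's data to choose constructs once, on replicate precision, dynamic range and ELISA agreement where available. Plot each protein's fragments against age first. If they move together, one will do. If the brightest stays flat while others change, it may be saturated and alone would hide the trend, so average all their log signals, including that one. Use that list for every pig and age. Where domains or strain variants behave differently, also report them separately, and retain all 96 results because new farms may carry different strains.

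2. Print bright corner markers in every pad and use automatic alignment from a GAL file. Only inspect pads that fail.

3. Have one R script subtract background, take triplicate medians and draw the curves, flagging saturation and CVs above about 20%.

4. Fix the scanner settings and normalise to a reference serum pool on each slide. Three piglets at four ages leave four pads for reference dilutions and a blank. Mix farms across batches, and aliquot enough pool for the whole study.

5. Spend the money on an electronic multichannel pipette, extra multi-slide frames and a barcode reader, or gridding software if yours can't align reliably.

Before expanding, both of you should process two old batches independently. Aim for matching curves, unchanged ELISA agreement and about half a day at the computer.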